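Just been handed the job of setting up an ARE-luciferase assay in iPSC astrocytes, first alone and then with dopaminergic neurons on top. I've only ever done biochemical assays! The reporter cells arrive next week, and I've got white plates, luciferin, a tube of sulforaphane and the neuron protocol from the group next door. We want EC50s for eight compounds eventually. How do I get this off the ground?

Start by getting a reproducible sulforaphane curve in astrocytes alone. Spend the first couple of weeks growing the cells and freezing early-passage vials, with someone next door supervising your first thaw and passage. Test for mycoplasma, and confirm that the reporter is firefly luciferase. Plain D-luciferin works on live cells at about 150 µg/mL, whereas lysates need a complete reagent containing ATP and magnesium.

For the pilot, coat 96-well plates as the supplier recommends and seed 5,000, 10,000 and 20,000 cells per well in 100 µL. Fill the perimeter with PBS to limit evaporation, and seed a clear plate alongside so you can see the cells. After 48 hours, add sulforaphane in twofold steps from 20 µM down to about 0.16 µM, in triplicate, with 0.1% DMSO throughout. Include vehicle and cell-free wells, and keep the stock in frozen single-use aliquots.

Read at 6 and 24 hours, at a fixed interval after adding luciferin. Expect induction at low micromolar concentrations and possibly a fall at the top from toxicity, so measure viability in the clear plate with resazurin. Aim for at least threefold induction and a Z′ near 0.5 or better. If signal is dim, try a commercial lytic glow reagent. If it's bright but barely inducible, try fresh sulforaphane and check for stressed controls.

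Next, run your eight compounds at ten threefold dilutions from about 30 µM, with sulforaphane on every plate. Fit four-parameter curves to nontoxic doses from three independent platings, reporting EC50s only where there's a plateau. Check hits by NQO1 qPCR, since some compounds affect luciferase directly.

Meanwhile, ask next door for spare neurons, because differentiation takes weeks. Before combining the cells, repeat the sulforaphane curve in neuronal medium, whose antioxidants can shift the response. Check its base too, since Advanced DMEM/F12 recipes can drive Nrf2 so high in primary human astrocytes that activators add nothing. Your reporter cells may differ, so run astrocyte medium and Neurobasal/B-27 alongside, comparing raw vehicle signal as well as fold induction. If the baseline is high and the curve flat, switch medium, starting with Neurobasal/B-27, before removing supplements or adding replicates.

Then try one neuron per astrocyte, allow about a week, and run astrocyte-only wells alongside in the same medium. Confirm that the neurons mature and sulforaphane still works before measuring coculture EC50s.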